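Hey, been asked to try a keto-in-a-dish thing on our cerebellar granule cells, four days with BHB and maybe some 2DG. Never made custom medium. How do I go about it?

The easiest route is to buy your usual base medium without glucose or pyruvate, such as that version of Neurobasal-A, and add things back. Keep your normal supplements, including KCl if you use 25 mM, since granule cells grown that way die when it drops.

Make 1 M stocks in water of glucose (180 mg/mL) and sodium D-beta-hydroxybutyrate (126 mg/mL), then filter at 0.22 µm and freeze the BHB in aliquots. For 50 mL of medium, 150 µL of glucose and 200 µL of BHB give 3 mM and 4 mM. If your BHB is the DL mix, only half is the main fuel form.

At about day 7, compare usual medium, 3 mM glucose, and 3 mM glucose with BHB, matching the added sodium with NaCl. Give every group the same changes using warm, CO2-equilibrated medium. Avoid fresh serum at this age, as its glutamate can kill the cells. If you normally use serum, pilot a switch to B-27 first.

Check glucose daily and top it up, because dense cultures can exhaust it well within four days, then do a live/dead count at the end. I'd leave 2DG out initially, since it adds stress that ketosis doesn't. If it's wanted later, try 0.1 to 0.5 mM in separate wells, with and without BHB. Glucose that's enough on its own may fall short with 2DG competing, so recheck survival, and if cells die, try more glucose rather than scaling both sugars down.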